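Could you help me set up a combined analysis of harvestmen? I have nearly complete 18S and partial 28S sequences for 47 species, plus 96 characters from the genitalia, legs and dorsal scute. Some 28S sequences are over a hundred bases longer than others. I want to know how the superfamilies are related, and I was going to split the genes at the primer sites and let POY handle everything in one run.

Length differences like yours arise as rRNA loops and stems grow or shrink around a conserved structural core. Use that core to settle homology first. Otherwise POY can slide bases to fit your anatomical tree, concealing molecular disagreement even with equal costs.

Align against secondary-structure templates, checking stems for compensatory changes. Load the regions that align confidently in every species as prealigned, retaining gaps as a fifth state. Leave only the ambiguous regions unaligned, one per fragment, keeping each variable stem tip with its loop.

Never let insertions from different helices, or alternative structures, share a fragment. Code a helix's presence or absence once, and omit the bases of helices without counterparts. Then search with morphology, setting all costs and weights to one, and report Bremer support.

This approach has had little testing and preserves any structural misalignment, so check it. Run the fixed sites, all molecules and morphology separately, then your unconstrained version. Distrust the loss of a strong molecular clade when adding morphology also changes the implied alignment.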